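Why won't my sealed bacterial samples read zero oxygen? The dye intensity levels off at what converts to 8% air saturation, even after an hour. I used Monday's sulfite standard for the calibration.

Monday's calibration is the likeliest culprit, and your samples probably are anoxic. Intensity shifts with lamp output, focus, dye concentration and chamber depth, so a slightly dimmer image reads as residual oxygen.

- Make fresh zero and air standards in matching chambers on the day, using about 1% sodium sulfite for the zero and identical camera settings. Subtract the background.
- If the offset persists, add fresh sulfite to an aliquot of the same suspension. If that also reads 8%, the cells or medium are altering the signal, and you can use the plateau as your zero.
- If you image dense swimmers from below, let that aliquot stand sealed for an hour too. Anoxic cells can sink and dim the dye, so settled and mixed samples may have different zeros.
- If that aliquot is still brighter, the oxygen is real. Look for bubbles or dim edges, use glass sealed with VALAP or epoxy, and supply 10 mM glucose in case the cells are starved.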